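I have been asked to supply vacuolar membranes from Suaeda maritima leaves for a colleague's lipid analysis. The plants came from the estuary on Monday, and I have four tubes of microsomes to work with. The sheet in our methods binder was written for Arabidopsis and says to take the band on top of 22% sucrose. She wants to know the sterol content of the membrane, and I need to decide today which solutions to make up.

I can't assume this succulent's tonoplast floats there. Salicornia bigelovii shoot tonoplast sits at an estimated 26–31% sucrose (1.11–1.13 g/mL), and if Suaeda is similar, I'd throw most of mine away. I don't know that it is, so one tube goes to finding out.

I'll run it into continuous 20–45% (w/w) sucrose for 14 hours at 100,000 × g and 4°C. Refractometer readings and blots for V-ATPase, plasma membrane ATPase and PsbA across twelve fractions will place each membrane. The remaining tubes get steps on either side of the tonoplast peak, and I'll collect between them.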